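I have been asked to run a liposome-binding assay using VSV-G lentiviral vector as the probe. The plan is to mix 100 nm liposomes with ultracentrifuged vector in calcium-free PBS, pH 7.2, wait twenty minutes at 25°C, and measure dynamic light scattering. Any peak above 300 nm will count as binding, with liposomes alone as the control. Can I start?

My threshold assumes that each ingredient begins as single units. But a method that cannot resolve a group reports one entity, whatever it contains. I have met that logic in neural data, where encoded variables are undercounted, probably in part because similar response groups get merged.

Here the hidden group could consist entirely of virions. I would score binding without any liposome attached, and real recruitment might barely change an already large peak.

So I cannot start yet. Purified VSV-G vector, short of serum protein, self-aggregates in neutral, calcium-free buffer and can peak at 400–500 nm unaided. I need a vector-only control. I will also titrate serum up to 10% across several vector dilutions, below pH 7.4, with serum blanks. More serum per virion should disperse the peak, which I will confirm by p24 capsid recovery through a 0.2 µm filter. Only then will I try binding, with serum matched in every tube, including the liposome control.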